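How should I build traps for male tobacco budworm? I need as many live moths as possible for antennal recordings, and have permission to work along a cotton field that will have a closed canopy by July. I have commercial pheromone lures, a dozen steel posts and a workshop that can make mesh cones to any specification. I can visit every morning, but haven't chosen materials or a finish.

Best answer: Give some thought to the finish, because it determines how well the trap stands out from what is behind it. Scent can bring a flying insect into the neighborhood while sight helps it reach the exact spot, and many nocturnal insects see usefully in very little light. Left to itself, your workshop will probably use plain gray mesh, which offers little contrast with cotton leaves. If budworms steer partly by eye, you would lose moths and might blame a sparse population.

That is only a suspicion for your species. In its relative, the corn earworm, males appear to respond to brightness as well as pheromone, and covering wire cones in white cheesecloth raises the catch, sometimes by less than half and sometimes severalfold. Yellow works well too, whereas green is less consistent and black is a poor choice.

I would therefore order identical wire cones with removable collectors and cover half of them in white cheesecloth. Tie the cloth to cone and collector separately, use the same weave and number of layers throughout, and leave the way in unobstructed. Set covered and bare traps in replicated blocks, clear of leaves and with identical lures, and rotate positions every night. Compare each trap's share of its block's nightly catch as well as raw counts, and record how many moths are alive. Cover the rest if the cloth gives you more usable males.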